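A synaptic physiologist naturally assumes that each spontaneous miniature potential represents one vesicle of transmitter. At hyperexcitable fly synapses, however, several vesicles probably discharge together. The supposed unit is then too large, and dividing a stimulated response by it yields too few vesicles. Any count suffers when a group can pass for one member.

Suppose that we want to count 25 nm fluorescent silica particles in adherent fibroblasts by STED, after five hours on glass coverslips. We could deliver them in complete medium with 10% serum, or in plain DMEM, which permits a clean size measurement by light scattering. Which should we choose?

A spot, like a miniature potential, may conceal many units, making uptake seem small. A clean size measurement offers little protection. With lung epithelial cells, silica that is well dispersed in serum-free liquid can build micrometre-sized agglomerates on the membranes. These saturate the detector and resist segmentation, so even an underestimate becomes unobtainable. Fibroblasts may well behave similarly.

Choose complete medium, where adsorbed proteins probably keep the particles apart. Dilute freshly to about 1.2 µg/mL, expose, wash twice and fix. Because serum masks such small particles in light scattering, and the trouble arises at the cell, assess dispersion on a pilot coverslip. Proceed if it shows discrete spots, reporting them as objects, and reduce the dose if it shows large clumps.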